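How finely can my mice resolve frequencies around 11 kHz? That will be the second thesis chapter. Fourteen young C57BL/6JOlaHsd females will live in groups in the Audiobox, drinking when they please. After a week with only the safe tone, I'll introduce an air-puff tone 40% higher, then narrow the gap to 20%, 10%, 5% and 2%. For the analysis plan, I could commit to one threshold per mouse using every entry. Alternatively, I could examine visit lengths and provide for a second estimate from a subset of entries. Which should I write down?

The standard scoring calls every pokeless safe visit a false alarm, and its weakness is that mice produce plenty of those with nothing yet to avoid. I should expect roughly a third of safe visits to lack a poke during the first week, most of them very brief. Many probably aren't trips for water. Any visit that would be pokeless whichever tone played drives both rates toward one and squeezes d′. Using every entry will give me a higher threshold than excluding the brief ones, and a single number would hide that dependence.

So I'm choosing the second option.

First, I'll make a duration histogram from the safe-only week and look for a narrow peak of quick, pokeless visits. If there are essentially none, the full log is all I need.

Second, I'll take the cutoff from this cohort's peak and record it before calculating any d′. If the peak sits at 1 s, I start at 1 s.

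Third, I'll exclude all visits up to and including that length, without regard to tone or poke, and see how adjacent cutoffs change things. Hits should fall much less than false alarms, though longer pokeless visits will still contribute.

Fourth, I'll work out d′ = z(H) − z(F) at each gap for both datasets. H is the proportion of punished visits without a poke, F is the same proportion for safe visits, and z is the normal quantile. I'll interpolate both thresholds at d′ = 1.

Fifth, I'll compare each mouse's first-week share of brief pokeless visits with her share for each tone at all five gaps. If it holds steady, filtering has support. A surplus with the puff tone points to lost hits. Growth with the safe tone points to lost false alarms, which could inflate d′ and mask avoidance of both tones.

Some fast departures are probably real avoidance, so I won't label the filtered estimate as more accurate. The chapter will show both d′ curves, both thresholds and the percentage excluded for each tone.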